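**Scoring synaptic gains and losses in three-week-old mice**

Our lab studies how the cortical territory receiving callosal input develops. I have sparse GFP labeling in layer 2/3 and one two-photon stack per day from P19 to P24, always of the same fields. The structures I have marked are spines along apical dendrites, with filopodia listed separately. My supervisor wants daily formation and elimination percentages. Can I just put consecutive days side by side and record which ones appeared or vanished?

Yes, that is the standard analysis for your data. Comparing days becomes misleading when the marked objects are presynaptic puncta, such as synaptophysin clusters in immature axons. Those can slide along the axon within minutes, so one cluster seems to vanish here and appear over there. You marked spines. They change shape, but they stay attached at their bases, so their location on the dendrite identifies them the next day.

Align each segment by its branch points and persistent spines, and inspect the individual optical sections. Use the same length and position criteria throughout, and leave out stretches too dim to score on either day. Continue to keep filopodia separate, since many last much less than a day.

For each pair of sessions, formation is 100 × new spines/spines in the first session, and elimination is 100 × missing spines/spines in the first session. Treat the mouse as the replicate. State the 24-hour interval as well, because a spine that comes and goes between sessions will be missed.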